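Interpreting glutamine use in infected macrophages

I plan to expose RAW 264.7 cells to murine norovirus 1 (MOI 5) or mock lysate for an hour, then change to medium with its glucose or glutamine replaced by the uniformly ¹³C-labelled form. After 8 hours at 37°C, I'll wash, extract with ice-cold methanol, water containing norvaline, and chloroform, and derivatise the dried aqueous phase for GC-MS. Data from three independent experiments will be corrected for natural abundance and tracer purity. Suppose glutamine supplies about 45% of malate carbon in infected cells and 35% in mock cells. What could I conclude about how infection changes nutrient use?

My first question is whether the labelled medium changes the infection itself. Carbon-13 alters individual reaction rates by a few percent at most, and the nutrients are otherwise the same, so I see no credible route to appreciably impaired replication. Mock cells receive the same tracers, and any small isotope effect should largely cancel, leaving nothing close to a ten-point gap.

What might not cancel? Cell number and extraction recovery drop out of a labelling fraction, but pool size and turnover can differ, so mock cells might simply label more slowly. Malate generally turns over in minutes, however, and its feeder pools within a few hours. Mock cells would need to remain over 20% short of the same plateau at eight hours, which seems unlikely in these metabolically active cells.

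I also need to distinguish share from rate, since glutamine's share can rise when another input falls. The parallel glucose labelling will show whether the shift comes at the expense of glucose or unlabelled sources.

I would conclude that infection shifts malate's carbon supply towards glutamine by ten percentage points, or nearly 30% in relative terms, consistent with a greater relative contribution to the TCA cycle. Claiming faster absolute glutamine consumption would additionally require uptake or flux measurements.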